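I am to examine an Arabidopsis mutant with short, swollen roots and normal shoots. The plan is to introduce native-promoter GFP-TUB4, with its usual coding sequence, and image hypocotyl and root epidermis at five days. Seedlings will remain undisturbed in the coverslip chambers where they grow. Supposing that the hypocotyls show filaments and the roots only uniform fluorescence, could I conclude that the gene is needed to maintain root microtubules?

Mounting damage would be the standard worry, but these seedlings will never be lifted or squashed. What bothers me is inferring that a structure is missing because a labelled ingredient fails to show it. Cells may go on building from their own subunits while leaving the tagged ones aside, and they need not do so equally in every organ. My hypocotyls therefore cannot serve as a control for my roots. I could be crediting the mutation with a defect that belongs to the marker.

Indeed, normal plants give this very pattern: wild-type GFP-TUB4 is filamentous in shoots and cytosolic in roots. The result would say nothing about the gene.

I should use GFP-TUB4 carrying T166A, still under its own promoter. This threonine-to-alanine change labels root microtubules strongly, probably by removing a phosphorylation site, and no growth defects are reported. I'll screen about ten lines in a normal background, check their root growth, and cross a good one into the mutant. I'll claim microtubule loss only if the T166A filaments are present in normal siblings, depleted in mutant roots, and also depleted by anti-tubulin staining.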